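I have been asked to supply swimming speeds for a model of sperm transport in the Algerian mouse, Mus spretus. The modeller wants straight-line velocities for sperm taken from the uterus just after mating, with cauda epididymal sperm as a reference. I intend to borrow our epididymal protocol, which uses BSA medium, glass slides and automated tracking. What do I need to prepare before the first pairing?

The surface needs attention first. In laboratory mice, albumin keeps most epididymal sperm free, yet about three quarters of fresh uterine sperm stick to glass by the head, some continuously and some on and off. If accessory gland secretions are responsible, a related species might well do the same, but I will have to look.

It would matter a great deal. A tethered cell goes almost nowhere, so with half the cells anchored and counted I would hand over about half the true speed. Excluding them would describe only the cells that escaped. Waiting is no answer either, as firm attachment remains common after two hours in capacitating conditions.

My steps will be these.

1. The day before, I will dissolve agarose at 0.5% (w/v) in purified water, coat slides and coverslips, and leave them to dry overnight.
2. I will assemble coated and ordinary chambers to the same depth, about 20 µm.
3. I will divide one fresh uterine sample between them in our normal medium. I cannot assume the coating will free every cell, and epididymal sperm would be a poor test, given how rarely they stick in laboratory mice.
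4. In each chamber I will score about 200 motile sperm, counting those with a stationary head and a moving tail, including any that catch and release.
5. I will make sure the tails beat as strongly over agarose as over bare glass.
6. I will record both sperm sources on the same surface at the same depth, and put the attached fraction beside every velocity.

Tonight I will coat the glass. The first mating goes to the surface comparison, and the modeller gets speeds only from a chamber in which I have seen few fresh uterine sperm attach.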